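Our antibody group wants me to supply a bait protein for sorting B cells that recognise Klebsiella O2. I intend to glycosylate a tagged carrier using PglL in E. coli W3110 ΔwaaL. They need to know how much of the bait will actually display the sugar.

It could be only a tenth. Although they look harmless, the host's wbbH-wbbL genes suppress O2 transfer by PglL, and deleting them can give around nine tenths. Some systems need only waaL removed, so I'll measure before changing anything.

Using induced lysate, a PglL-free control and an unsaturated anti-tag blot, I'll calculate the ladder's share of all carrier signal. A large share means I carry on. With a small one, I'll verify O2 production, knock out wbbH-wbbL, test both strains together and make the bait in whichever does better.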